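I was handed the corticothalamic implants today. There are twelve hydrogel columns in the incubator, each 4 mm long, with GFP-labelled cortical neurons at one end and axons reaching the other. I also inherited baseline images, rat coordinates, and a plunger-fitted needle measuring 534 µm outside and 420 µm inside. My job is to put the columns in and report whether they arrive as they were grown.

A rushed report would say "delivered intact" on seeing an undamaged shell, although the neurons inside might be crushed. Tissue can enter an open needle during descent, so gentle release comes too late.

I therefore need a cover that tears at depth. I will heat-seal polyurethane tubing (559 µm inside, 686 µm outside), leaving enough length to grasp above the skull, trim the seal to 0.5 mm, and give it three lengthwise cuts. In gel, it must stay closed on entry and split when pulled gently.

A sterile cover goes over each loaded needle. With the dura open, I will descend fully, clamp the needle, pull the cover up, and withdraw both over an independently fixed plunger.

My first few rats will be euthanised immediately for immunolabelled, cleared 2 mm slabs. I will compare confocal stacks with baseline for distinct zones and end-to-end axons. The evidence for this approach is only qualitative, so I want to see it work before accepting a track 150 µm wider.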